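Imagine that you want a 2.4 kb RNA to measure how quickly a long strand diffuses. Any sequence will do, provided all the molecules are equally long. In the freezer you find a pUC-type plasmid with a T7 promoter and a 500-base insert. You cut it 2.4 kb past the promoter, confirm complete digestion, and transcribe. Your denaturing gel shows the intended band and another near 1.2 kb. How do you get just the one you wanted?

Two bands like these arise when some polymerases reach the end and others quit along the way. Yours had to cross the plasmid's replication origin, which can stop roughly half of them, although nobody labeled it a terminator. Check whether 1.2 kb falls inside it on your map. Cutting again won't remove that obstacle. Instead, treat the distance from transcription start to origin as your length limit. Add enough insert to fit all 2.4 kb and cut before the origin, or choose an origin-free template. Then run another gel to confirm.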